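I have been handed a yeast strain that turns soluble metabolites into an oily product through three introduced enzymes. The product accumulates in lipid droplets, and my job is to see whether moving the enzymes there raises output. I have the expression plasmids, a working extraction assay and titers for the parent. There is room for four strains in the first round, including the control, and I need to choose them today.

My first impulse is to anchor one enzyme, add a second, and then add the third. But if the titer fell along that series, what would I know? The latest fusion might be broken, or it might be displacing a useful one, since anchored proteins seem to compete for droplet surface. I need each strain to carry just one anchor.

Which enzyme has most to gain? It should be the one whose substrate is already in the oil, probably the last. If the ranking is unclear, I'll calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), correct for ionization at cytosolic pH, and start with the most negative value.

Assuming the last enzyme wins, my four strains are the parent, that enzyme facing the cytosol, that enzyme facing inward, and the first enzyme facing the cytosol. Orientation deserves a slot because it changes which substrate pool the enzyme reaches. I won't point the first enzyme inward, where it could starve. The middle enzyme is a lower priority because anchoring it may do harm.

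For oriented anchors, I'll remove one arm of a droplet protein's hydrophobic hairpin. The hinge, with its proline and positively charged residues, has to stay for targeting to work. I also need to find out which termini tolerate fusion.

Before trusting the titers, I'll image the fusions and blot gentle lysates treated with proteinase K. I expect digestion of cytosol-facing cargo and protection of inward cargo, though that only supports the orientation indirectly.

In round two, I'll pair only fusions that helped individually. The parent and the best single strain will grow alongside, and the best single sets the bar. I'll blot each protein with and without its anchored partner. If abundance drops and oleic acid restores some titer by expanding the droplets, competition becomes a good explanation.

I shouldn't assume the pair will lose. The evidence is thin, and some labs see no penalty, so I have to measure it here.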